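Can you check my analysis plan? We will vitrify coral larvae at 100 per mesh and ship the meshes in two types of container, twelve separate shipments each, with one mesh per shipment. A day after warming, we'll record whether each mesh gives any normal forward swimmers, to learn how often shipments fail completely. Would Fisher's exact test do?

Scoring bodies after a treatment that may divide them risks counting one individual repeatedly. Vitrified coral larvae apparently can split into small, normal-looking swimmers, which inflates percentage survival unless their volumes are checked against controls.

For that to distort an analysis, the outcome must depend on how many swimmers there are, or on their being whole. Yours is only some or none. One swimmer and three swimming pieces both give a yes, and splitting dead larvae cannot produce a swimmer.

So tabulate shipments with and without swimmers for each container, and run Fisher's exact test as planned, with the shipment as the replicate.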